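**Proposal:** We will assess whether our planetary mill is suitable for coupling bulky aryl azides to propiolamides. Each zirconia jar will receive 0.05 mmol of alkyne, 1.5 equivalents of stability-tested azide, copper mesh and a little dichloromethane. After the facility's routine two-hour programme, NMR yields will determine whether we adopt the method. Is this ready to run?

**Review:** The decision rests on one endpoint, inherited from other work and applied to an unfamiliar system. Whatever responds later than that endpoint will be listed as unresponsive. Cell biologists meet this with an inhibitor that halts division almost at once in some human cells but needs half an hour or more in fly cells, probably through slow uptake. On the human schedule it appears useless.

Your hindered substrates could be similarly late, leading you to reject a serviceable mill. This remains a suspicion, since the sparse evidence comes from small steel jars shaken at 30 Hz.

In those jars, brief milling on mesh alone can understate the attainable yield severalfold. Time is only part of it: sodium ascorbate also helps, despite the copper being metallic, by a mechanism not yet established. Please pilot one pair with and without one equivalent of ascorbate, using eight times the alkyne's mass in mesh. Measure both against an internal standard at two, three, six and eight hours. If the effect transfers, the ascorbate jar should lead and keep gaining after two hours. Set your programme by where it levels off.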